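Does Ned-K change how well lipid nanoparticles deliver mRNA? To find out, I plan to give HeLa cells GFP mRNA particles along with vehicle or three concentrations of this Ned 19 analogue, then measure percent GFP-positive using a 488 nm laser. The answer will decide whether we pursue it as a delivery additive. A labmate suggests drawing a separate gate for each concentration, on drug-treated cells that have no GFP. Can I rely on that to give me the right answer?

It is a reasonable way to handle a background shift, though I wouldn't promise that it gives more accurate numbers than a single gate. First find out whether you have a shift to handle.

With one gate fixed on vehicle cells, any negative cell that a drug brightens past the cutoff is counted as transfected. That would flatter an enhancer or partly hide an inhibitor. Trans-Ned 19 does add signal to the GFP channel in mouse CD4+ T cells, even with no UV laser in use. Ned-K in HeLa cells on your cytometer might or might not do the same, which makes the first three steps the important ones.

1. Prepare HeLa cells that cannot make GFP, ideally by giving them the same particles carrying an mRNA for a nonfluorescent protein.
2. Treat them with vehicle or your highest Ned-K concentration. Match the exposure time, washes, harvest and detector settings to the real experiment, and leave any UV laser off.
3. Draw a gate on the live, single vehicle cells and copy it to the treated ones. Look both for movement of the histogram and for extra events beyond the cutoff.
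4. If you see either, prepare these GFP-free cells at every Ned-K concentration, alongside the delivery samples.
5. Place each cutoff by the same rule, such as the 99.5th percentile of that control, and use it only for GFP mRNA samples given that concentration.
6. Compare the resulting percentages with vehicle across independent repeats.

Extra background does not rule out a real gain in delivery, since a compound can cause both. If the treated controls overlay vehicle, judge Ned-K with one gate. If they move, gate by concentration, and take it forward as an additive only if the gain is still there.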